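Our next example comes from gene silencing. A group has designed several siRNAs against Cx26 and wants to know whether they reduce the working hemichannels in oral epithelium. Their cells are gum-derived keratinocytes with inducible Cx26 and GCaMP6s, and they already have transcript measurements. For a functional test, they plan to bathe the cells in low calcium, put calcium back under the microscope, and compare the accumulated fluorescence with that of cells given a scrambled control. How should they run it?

Begin by picturing the trace you hope to see. Within twenty seconds of restoring calcium, there is a spike, probably calcium entering before the channels shut. Then comes a long swell, peaking two or three minutes in. That second phase holds most of your area, so your ability to detect silencing largely depends on it.

Now, you might reason that if 60 micromolar calcium opens channels, 20 must be better. Yet that change can leave keratinocytes with only the spike. Your scrambled control would then give so little signal that good and poor siRNAs would be hard to tell apart. Nothing in a gating curve warns you of this. The swell may be amplification from internal stores, which calcium starvation could deplete, but that mechanism has not been tested, and gum cells may behave differently.

So your first job is to choose the starting bath. Try 20, 40, 60 and 100 micromolar, each with and without 100 micromolar flufenamic acid. Add uninduced cells and, ideally, a selective blocker. Keep the concentration that preserves the swell and gives the cleanest contrast with blocked cells, then use it for every siRNA.

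For each run, induce for about a day and take a confluent culture you have not assayed before. Give it fifteen minutes in the bath at room temperature. At one frame per second, capture twenty seconds of baseline, bring calcium to 2 millimolar, and watch for ten minutes. Then apply about 0.4 micromolar ionomycin, which should clearly outshine both phases if your indicator had room to spare.

Subtract baseline, average over cells, divide by the peak ionomycin increase, and integrate from calcium addition up to the ionomycin. Half the area need not mean half the channels, and traces driven below baseline call for a dye uptake check. Above all, if the scrambled control has no swell, check your starting and final calcium before interpreting any knockdown.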